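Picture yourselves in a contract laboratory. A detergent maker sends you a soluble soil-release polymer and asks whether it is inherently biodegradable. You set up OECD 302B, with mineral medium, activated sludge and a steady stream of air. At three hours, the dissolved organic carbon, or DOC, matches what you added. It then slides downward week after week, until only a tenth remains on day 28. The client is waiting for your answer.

The usual approach is to call that 90% biodegradation, and its flaw is that carbon can leave solution without being oxidized. Your early sample cleared only the starting polymer of rapid sorption. The pieces it would later break into did not yet exist, and they may cling to sludge or glass. Removal can be double the real biodegradation, or more. The evidence is thin and gives no correction factor, so you must check your own material.

You do that by asking whether the microbes consumed oxygen. Put washed sludge into sealed bottles at 100–500 mg/L, allowing 2.5–4 mg of solids for each milligram of test carbon. Provide CO₂ traps, pressure sensors, ample headspace, blanks and controls. Follow oxygen for 28 days, and take starting and final DOC from those very bottles.

Subtract the blank's uptake, divide by the dose's theoretical oxygen demand, and multiply by 100. That is the figure your client needs. Growth explains a modest shortfall against DOC. A wide gap, with oxygen under 60%, points to removal without mineralization.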